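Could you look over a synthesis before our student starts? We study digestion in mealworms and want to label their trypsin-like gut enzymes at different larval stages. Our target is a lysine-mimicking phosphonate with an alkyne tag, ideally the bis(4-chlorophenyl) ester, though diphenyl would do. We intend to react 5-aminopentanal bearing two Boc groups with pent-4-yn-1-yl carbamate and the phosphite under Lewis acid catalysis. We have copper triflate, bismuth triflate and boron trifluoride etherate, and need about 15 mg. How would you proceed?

Replace the aldehyde before you compare catalysts. Although the second Boc is meant to stop ring closure, you are likely to recover 5% or less from the condensation, possibly because the acid removes it. Switching to 5-azidopentanal should give about 60–70% for the diphenyl compound. Avoid phthalimide, as its removal with hydrazine endangers the esters.

1. Prepare the azido alcohol from 5-bromopentan-1-ol and aqueous sodium azide at 80 °C over 18 hours. Take it into ether and wash thoroughly, so that no inorganic azide reaches dichloromethane, acid or copper. Such small azides can explode, so your student must use small quantities and a shield, and must never distil them.
2. Treat it with Dess-Martin periodinane in dichloromethane, starting at 0 °C and warming to room temperature over a 4-hour reaction.
3. Secure the diphenyl ester first. Combine the aldehyde, your carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane at room temperature for 16 hours. Leave out reductants, which could trigger azide–alkyne cycloaddition.
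4. Screen the chlorophenyl ester separately, because the azide route is an extrapolation there and conditions may not transfer between phosphites. Try small batches with copper triflate in THF, bismuth triflate in THF, and boron trifluoride etherate in acetonitrile. There is no sound ranking, so compare them on the same aldehyde.
5. Unmask the amine with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature, providing water to hydrolyse the iminophosphorane. Filter away the beads.
6. Look for loss of azide by infrared, and for retention of the alkyne and both esters by NMR and mass spectrometry.

The yield I quoted is thinly supported and excludes the reduction. Pilot the whole route, convert 15 mg to moles, and divide by the product of your fractional yields.

Before comparing larvae, test a representative trypsin by progress curves and jump dilution, and include inhibitor-pretreated extract. Labelling alone does not demonstrate irreversible inhibition.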